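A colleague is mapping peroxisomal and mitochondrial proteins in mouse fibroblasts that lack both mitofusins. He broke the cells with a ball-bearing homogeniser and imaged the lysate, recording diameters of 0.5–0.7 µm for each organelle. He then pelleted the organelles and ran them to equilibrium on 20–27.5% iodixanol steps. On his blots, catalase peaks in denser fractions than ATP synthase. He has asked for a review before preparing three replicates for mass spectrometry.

His choice is sound. The time to question a gradient is when it discards a useful size difference. Pelleting rate is proportional to diameter² × (particle density − medium density), and gently released mitochondria are often larger than peroxisomes. Probably for that reason, a finely graded series of pellets can distinguish their profiles better than 8–18% iodixanol does.

In his lysate, however, both organelles measure 0.5–0.7 µm. Additional pelleting steps would have no diameter difference to act on, while his blots already indicate a difference in density. He should proceed as follows.

1. Keep the homogeniser settings constant, use isotonic sucrose without detergent, and spin out intact cells at 200 × g.
2. Prepare the organelle pellet and gradient as before, collecting the same fraction volumes each time so that replicates are comparable.
3. Blot every run for both organelles. Experience with iodixanol is mixed, and good separation in one tissue or laboratory does not guarantee it in another. Include endoplasmic reticulum, lysosomal and endosomal markers to see what else bands nearby.
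4. Put all fractions from a replicate into one isobaric multiplex. Divide each protein's signal in each fraction by its total across that replicate.
5. Plot the markers by principal components, looking beyond the first two before deciding that any compartments coincide.
6. Calculate the mean Euclidean distance between peroxisomal and mitochondrial markers from their complete profiles. Divide it first by the mean distance among peroxisomal markers and then by that among mitochondrial markers. Both ratios should be comfortably above one. Repeat for neighbouring compartments.
7. Combine any classes that remain unresolved, train the classifier, and examine cross-validated marker F1 scores. It is normal for well over half of the proteins to lack a confident single location.

He can start the replicates with the fractionation scheme unchanged.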